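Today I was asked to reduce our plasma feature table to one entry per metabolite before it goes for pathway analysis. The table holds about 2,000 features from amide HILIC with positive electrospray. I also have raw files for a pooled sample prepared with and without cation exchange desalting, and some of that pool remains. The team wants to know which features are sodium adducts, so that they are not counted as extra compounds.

Most people would first flag every feature that shrinks after desalting and keep the rest as real metabolites. That rule could leave me with duplicate polar amino acids, because their [M+2Na−H]⁺ peaks can grow after more than 90% of the sodium is removed. It could also discard choline and thiamine, which the cartridge retains.

Area goes roughly as recovery × ionization efficiency × adduct fraction. Behind the broad sodium band, relief from suppression probably outweighs the smaller adduct fraction. The direction of change therefore cannot identify an adduct. I will work as follows.

1. I will extract m/z 226.95 from both preparations to locate sodium and confirm its removal.
2. I will pair features by matching retention time, peak shape and exact mass. Relative to the protonated ion, [M+Na]⁺ lies 21.982 higher and [M+2Na−H]⁺ lies 43.964 higher.
3. I will compare absolute areas for each member separately. For the disodium ions, I expect rises among polar amino acids after the band, falls for early phenylalanine, leucine and tryptophan, and perhaps no change for valine. A late feature that rises stays on my adduct list.
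4. I will confirm doubtful pairs with standards. That elution pattern has limited support, so it can only guide me.
5. I will test the explanation by infusing labelled amino acids after the column during injections of both extracts and solvent. For each ion I will plot 100 × (extract signal / blank signal) − 100, where negative values mean suppression.
6. I will run an extraction blank to exclude cartridge contaminants, which can also appear as rising features.
7. I will keep one ion per group, usually the protonated one. Where standards exist, I will require at least five of eight spiked levels within ±15% of nominal, since adducts can saturate.

Only then will the table go for pathway analysis.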